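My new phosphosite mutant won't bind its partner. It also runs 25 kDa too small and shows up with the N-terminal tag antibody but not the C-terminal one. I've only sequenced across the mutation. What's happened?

Most likely a premature stop or frameshift has truncated the protein about 225 residues early, removing the C-terminal tag and perhaps the binding region. Sequence the whole plasmid, and recheck your existing trace for a single-base indel or duplicated primer.

- If there is a stop, frameshift or deletion, pick another clone or move the verified mutant segment into fresh parental vector. Sequence the parent too.
- If the plasmid is correct, suspect proteolysis. Lyse cells straight into hot SDS buffer alongside wild type. A restored full-length band means cleavage after lysis, so work cold with more protease inhibitors. A persistent short band suggests cleavage in the cells, so try another substitution.

Don't attribute the lost binding to the phosphosite until you've tested full-length protein carrying both tags.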